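An immature mouse egg, given an extra set of fluorescent chromosomes, may sit under a time-lapse microscope without dividing. Identically filmed controls fare better, so the defect looks intrinsic. Yet the manipulation can make eggs more vulnerable to imaging, possibly because light damages the added chromatin. Only unfilmed groups can tell these explanations apart.

More generally, a procedure shared by every group can still shape the outcome, and its contribution stays hidden until someone omits it.

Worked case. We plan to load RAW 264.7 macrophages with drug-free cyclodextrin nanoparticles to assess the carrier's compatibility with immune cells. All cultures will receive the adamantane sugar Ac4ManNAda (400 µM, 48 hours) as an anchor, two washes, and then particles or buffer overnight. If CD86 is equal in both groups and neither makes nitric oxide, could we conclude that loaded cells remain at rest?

Even the reference cultures are chemically modified while alive, so any reaction to that step is built into the baseline. The anchor corresponds to the filming, and the buffer group to the filmed controls. Two equally activated groups could thus be reported as resting.

Unlike the egg defect, this problem requires no second manipulation. Ac4ManNAda alone, at this exposure, increases CD11b and raises CD86 and F-actin about as far as lipopolysaccharide (LPS) does. It induces no nitric oxide, so that negative result is no reassurance. Adamantane is probably the active part, as soluble derivatives partly reproduce the response and the sugar ManNAc does not.

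The conclusion is therefore unsupported. Measure CD86, CD11b and phalloidin staining in particle-free cultures given vehicle, Ac4ManNAda, amantadine (up to 800 µM), ManNAc (2 mM) or Ac4ManNAc (400 µM, to test acetylation). Include LPS at 100 ng/mL for 24 hours as a benchmark, and express every signal, including that of loaded cells, relative to vehicle.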